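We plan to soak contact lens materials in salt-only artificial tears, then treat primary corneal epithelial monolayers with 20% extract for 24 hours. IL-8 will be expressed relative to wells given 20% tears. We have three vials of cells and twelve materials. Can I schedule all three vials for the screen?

Your schedule rests on one reference, which is itself a sizeable change of medium. If a carrier provokes the response under study, less room remains for its cargo. DMSO/PEG solvent, for instance, can suppress infection in mice and so shrink a drug's apparent benefit. Should tears stimulate your cells, you could spend every vial making irritating lenses look bland.

That is unproven for cornea, but protein-free artificial saliva at 5–20% can push IL-8 up about 15-fold at worst in fully viable oral monolayers. Effects depend on recipe and model, so book a pilot first. Compare 1–20% blank tears with medium, assaying supernatants neat, 1:5 and 1:25. Screen at the highest percentage within a preset tolerance, or, if all fail, extract in medium or change model.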